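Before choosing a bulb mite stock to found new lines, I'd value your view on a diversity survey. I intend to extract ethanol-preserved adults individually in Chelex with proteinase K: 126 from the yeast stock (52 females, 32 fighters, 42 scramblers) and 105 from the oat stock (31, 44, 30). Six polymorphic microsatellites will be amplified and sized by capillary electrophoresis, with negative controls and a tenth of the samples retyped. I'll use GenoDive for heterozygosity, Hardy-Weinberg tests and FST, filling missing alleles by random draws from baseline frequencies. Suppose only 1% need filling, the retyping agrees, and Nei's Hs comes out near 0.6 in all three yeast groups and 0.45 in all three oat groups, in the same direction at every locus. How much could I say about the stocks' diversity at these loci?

You could say with confidence that the yeast stock is more diverse than the oat stock at these six loci. The oat stock would have about a quarter less expected heterozygosity, equivalent to roughly 1.8 effective alleles per locus against 2.5.

I did wonder about the unequal groups, since small samples underestimate gene diversity and your oat sample is the smaller one. But that bias is about one part in twice the number of mites, so roughly 1.7% for your group of 30 and 1% for your group of 52. That would separate the groups by about 0.004, against a gap of 0.15, and the usual Hs estimator corrects for it anyway. Besides, the 44 oat fighters outnumber the 32 yeast fighters and would still come out lower, so group size isn't the explanation.

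Could the genotyping do it? Filling 1% of alleles can shift Hs only slightly, and agreement on retyping argues against much random error. With every locus pointing the same way, no single awkward marker is responsible, and seeing the same gap in females, fighters and scramblers shows that it doesn't depend on the mix of sexes or morphs you sampled.

I'd report Hs for each stock, with the per-locus values and an interval for the difference. If you want founders with more variation at these markers, take them from the yeast stock.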